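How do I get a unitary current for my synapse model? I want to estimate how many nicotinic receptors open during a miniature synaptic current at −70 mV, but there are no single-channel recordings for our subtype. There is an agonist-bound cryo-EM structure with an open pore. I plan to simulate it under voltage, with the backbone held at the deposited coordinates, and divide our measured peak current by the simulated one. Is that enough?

Holding the whole backbone also freezes the extracellular side entrances, which can be constricted even when the pore is open. Inward current could come out severalfold too small, inflating your receptor count equally.

First run about four 1 µs replicates without voltage or backbone restraints, keeping the agonist weakly tethered. Once domain RMSDs and entrance radii plateau, choose at least two snapshots with hydrated pores and typical entrances, before seeing any currents. Restrain each to its own coordinates at 5 kcal/mol/Å² for the voltage runs. Report an approximate range of counts, since relaxed conductances can overshoot.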